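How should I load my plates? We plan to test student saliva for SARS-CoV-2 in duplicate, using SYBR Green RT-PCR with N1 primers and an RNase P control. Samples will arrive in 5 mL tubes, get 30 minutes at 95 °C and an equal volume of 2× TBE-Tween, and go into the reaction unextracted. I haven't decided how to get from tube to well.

Best answer: With no purification, your pipetting alone decides what enters the reaction besides RNA. That matters because sensitive detection systems can be disabled by the company their target keeps, and a sensible-looking preparation can make things worse. Removing human cells from blood cultures before nanopore sequencing can give impure DNA that rapidly kills the pores, probably through carried-over contaminants.

Your sensible-looking step would be a quick mix before each draw. The contaminants are probably saliva's own particles, and resuspending them can delay the Ct enough to turn a positive student negative.

So do all mixing when the buffer goes in. Rack the tubes upright and leave them at room temperature for five minutes or longer. Draw 5 µL from well above the sediment into 15 µL of master mix, and don't flick or pipette up and down between duplicates.

Not every lab gets the same result, so try individual negative salivas, spiked before heating, both mixed and settled. Also, don't let RNase P reassure you: even settled samples sometimes lose the viral signal while it amplifies normally. A separately spiked aliquot is a better test, and if that fails, extract the RNA.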